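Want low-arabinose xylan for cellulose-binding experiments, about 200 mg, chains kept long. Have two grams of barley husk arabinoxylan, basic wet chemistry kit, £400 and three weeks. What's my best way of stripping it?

I'd use arabinofuranosidases, since acid shortens the backbone as it strips. Buy a xylanase-free GH62, or a GH51 sold for use on arabinoxylan, for the single branches. Add GH43 AXH-d3 for the double ones if the budget covers both.

- Spend the first week on 10 mg pilots. Dissolve at 5 to 10 mg/mL with heating to about 80 °C, cool, and digest at 40 °C in 50 mM buffer suited to both enzymes, usually pH 5.5 to 6. Try 10 and 50 U/g for 4, 24 and 48 hours.
- Follow arabinose release by DNS on the supernatant after ethanol precipitation. TLC should show arabinose without a ladder of oligos, which would mean xylanase contamination.
- In week two, scale the best condition to 750 mg, which allows for losses and leaves enough to repeat.
- Boil for ten minutes, add three to four volumes of ethanol, and wash the pellet with 70% ethanol. Keep anything that precipitates during digestion, as that is probably your least branched xylan.
- Use week three to check the product. Hydrolyse a few milligrams in 2 M TFA at 120 °C for an hour and get the arabinose to xylose ratio, borrowing HPLC time if needed. Size exclusion against the starting material is the best check on length.

Expect some arabinose to survive, because barley husk has xylose-capped branches that resist these enzymes. You probably want a little anyway, as solubility falls sharply when the ratio drops towards 0.1 to 0.2.

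If the enzymes won't arrive in time, try stepwise ethanol precipitation from 20 to 60%. The least branched chains tend to come out first, intact, though yield depends on your batch. If shorter chains are tolerable, pilot 50 mM oxalic acid at 80 to 90 °C for 30 minutes to three hours.

Keep your working stock wet, since dried, stripped xylan redissolves badly. Include a cellulose-free control in every binding run, because xylan that aggregates and pellets looks just like bound xylan.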